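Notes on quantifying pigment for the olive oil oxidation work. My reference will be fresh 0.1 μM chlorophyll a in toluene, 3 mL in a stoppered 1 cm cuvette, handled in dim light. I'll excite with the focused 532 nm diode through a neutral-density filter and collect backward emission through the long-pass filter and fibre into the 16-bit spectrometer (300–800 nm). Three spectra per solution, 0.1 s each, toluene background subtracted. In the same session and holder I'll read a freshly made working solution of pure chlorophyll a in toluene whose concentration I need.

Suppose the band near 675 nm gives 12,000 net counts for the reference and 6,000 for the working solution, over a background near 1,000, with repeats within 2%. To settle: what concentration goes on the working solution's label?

Taking a ratio requires counts to be proportional to concentration, so I first checked whether the reference could be too strong. With a red-band absorption coefficient of roughly 80,000 per molar per centimetre, 0.1 μM chlorophyll a has a peak absorbance of about 0.008, and much less at 532 nm. Reabsorption therefore removes under 2% of the emission even across the whole cuvette, and shifts the ratio by under 1%. The molecules are roughly 250 nm apart, too distant for self-quenching, and although dry toluene encourages chlorophyll to aggregate, that matters at much higher concentrations. Your 13,000 total counts are also only a fifth of the detector's 65,535 range.

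The focused beam could bleach pigment as well as excite it, especially in aerated solvent. However, it is attenuated, the exposures are brief, and appreciable progressive bleaching would spoil your 2% agreement. At these low absorbances, equal illumination would also bleach about the same fraction of each solution, which cancels in the ratio.

The solvent and cuvette could also add signal or remove pigment. Toluene's C–H Raman bands fall near 630–635 nm, clear of your band, and the blank removes them along with any filter or fibre fluorescence. Glass can adsorb chlorophyll from a nonpolar solvent, and the reference contains only 0.3 nmol. But toluene solvates the pigment well, both solutions are fresh, and their fractional losses would have to differ by about 10% to move the result by 0.005 μM. Nothing in the steady readings suggests uptake on that scale.

With the same pigment, solvent and optics, the proportion holds: 0.1 μM × 6,000/12,000. The counts are already net, so don't subtract the background again. Label the working solution 0.05 μM (50 nM) chlorophyll a in toluene.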